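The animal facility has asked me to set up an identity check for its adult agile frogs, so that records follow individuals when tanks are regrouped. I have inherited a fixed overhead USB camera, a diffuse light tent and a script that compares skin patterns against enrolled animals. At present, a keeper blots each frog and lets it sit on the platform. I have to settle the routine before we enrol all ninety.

I'll have a keeper hold each rinsed frog briefly underwater by the ankles, gently sliding its legs backwards while I trigger the camera. A plain dish of shallow, clean, amphibian-safe water will replace the platform. I want a calm surface, the back facing the lens, and legs untwisted, slightly bent and unobscured.

Soft light and blotting still leave skin shadows that my script could confuse with pigment. Water suppresses those and the glints, while the hold consistently displays markings that sitting hides. This rig is untested, so I'll try known individuals first.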